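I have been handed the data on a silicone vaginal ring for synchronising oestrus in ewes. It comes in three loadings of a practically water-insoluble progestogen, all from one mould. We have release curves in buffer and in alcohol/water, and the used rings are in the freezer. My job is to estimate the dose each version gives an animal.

A little vaginal fluid can apparently saturate with such a steroid despite ongoing absorption. Beyond some loading, ewes would receive nothing extra, however well alcohol/water separates the rings. Overlapping buffer curves will be my warning.

I'll assay the used rings and subtract from initial content. For each loading separately, I'll divide the fitted alcohol/water rate constants by (1 + γ), choosing γ to match the mass lost during wear. A shared factor would hide any plateau. The evidence comes from one human product, so these assays must establish whether sheep have one.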